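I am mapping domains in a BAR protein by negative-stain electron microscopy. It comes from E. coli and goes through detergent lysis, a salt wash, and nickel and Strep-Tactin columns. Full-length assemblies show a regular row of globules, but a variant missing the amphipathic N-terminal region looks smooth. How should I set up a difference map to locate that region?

Analyze both preparations chemically before assigning the difference density. An amphipathic region may carry bacterial lipid through all those steps. That cargo would share its spacing and leave with its deletion, so subtraction cannot separate them.

Extract each construct and a buffer blank with chloroform and methanol, then look for bacterial phospholipids and detergent by mass spectrometry. If lipid appears, wash resin-bound protein with CHAPS, remove the detergent, confirm integrity and make new grids. Globules that vanish, then return with added lipid, strongly suggest cargo. Sensitive negative assays and constant, domain-sized globules favor protein.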